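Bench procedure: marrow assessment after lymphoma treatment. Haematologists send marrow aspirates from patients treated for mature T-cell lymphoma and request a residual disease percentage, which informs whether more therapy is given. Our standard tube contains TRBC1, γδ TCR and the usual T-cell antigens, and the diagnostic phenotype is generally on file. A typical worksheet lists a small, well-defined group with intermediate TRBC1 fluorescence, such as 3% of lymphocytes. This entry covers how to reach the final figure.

1. Do not enter the intermediate group as residual disease. TRBC1-only staining commonly produces dim subsets in people without T-cell malignancy, so counting them could prompt needless treatment.

2. Exclude γδ cells, which this assay cannot assess. Locate the suspect population using CD2, CD3, CD4, CD5, CD7, CD8 and CD26, guided by the diagnostic phenotype. Choosing cells by TRBC1 intensity and then citing their similarity is circular.

3. Run TRBC1 and TRBC2 together, acquire at least 200 events in that gate, and plot one against the other. This is the decisive step, because dim TRBC1 establishes neither clonality nor isoform.

4. Confirm that background T cells form two clear populations, which shows that both reagents worked. Expect TRBC2:TRBC1 ratios near 1.3 for CD4+ cells and 1.8 for CD8+ cells.

5. Divide TRBC2-positive by TRBC1-positive events in the suspect gate. Below 0.18 or above 5.7 means restriction, since one isoform exceeds 85%. These limits have a narrow evidence base, so verify them on our controls.

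6. Repeat with cytoplasmic staining if surface CD3 or TRBC is weak or absent, because the receptor may be detectable only inside the cell. Report lack of both isoforms as aberrant loss. Remember that CD3-dim lymphoblasts are expected to have dim TRBC.

7. Compare any restricted population with the original lymphoma before counting it. Incidental clones, usually small and CD8+, occur in roughly one in eight samples without T-cell malignancy. If phenotype and context fit the lymphoma, report its percentage and state the denominator.

8. If TRBC2 is unavailable, give the dim subset's size, call it indeterminate for clonality and recommend dual staining, or Vβ or TCR rearrangement testing when warranted. Use neither "clone of uncertain significance" nor "no residual disease", because a clone has been neither shown nor ruled out.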